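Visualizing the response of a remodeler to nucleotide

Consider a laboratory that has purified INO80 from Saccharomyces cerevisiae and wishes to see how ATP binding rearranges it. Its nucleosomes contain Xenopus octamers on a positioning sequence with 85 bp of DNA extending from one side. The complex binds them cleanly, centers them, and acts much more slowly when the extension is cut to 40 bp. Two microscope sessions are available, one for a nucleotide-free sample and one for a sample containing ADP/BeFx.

The conformations a remodeler displays can depend on which species supplied the histones. Frog nucleosomes support normal flank sensing by yeast INO80, yet slide dozens of times more slowly than yeast nucleosomes and probably favor a ground state. The two sessions would likely yield similar maps, wrongly suggesting that nucleotide binding does little.

The substrate should instead contain yeast H2A, H2B and H3. Both the dimer and H3 matter, at roughly sevenfold each. Yeast H4 is difficult to prepare in bulk, and its Xenopus counterpart keeps rates within twofold.

Before freezing, compare old and new nucleosomes on identical DNA, using 40 nM enzyme and 10 nM substrate at 10°C so that the faster reaction can be followed. Then image the yeast substrate in both nucleotide conditions. Classify the pooled particles, trace each to its sample, and look for lobe closure and additional DNA unwrapping. Retain good particles with faint Arp8 module density, since they may be the activated form, although their connection to faster sliding is only correlative.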